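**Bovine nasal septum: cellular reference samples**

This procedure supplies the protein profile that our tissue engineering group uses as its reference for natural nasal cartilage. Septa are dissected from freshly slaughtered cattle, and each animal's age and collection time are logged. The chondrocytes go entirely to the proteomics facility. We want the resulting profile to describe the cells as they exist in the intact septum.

Most isolation protocols put live cartilage straight into enzymes, which gives the cells hours to build up stress proteins and lose others. Cutting the time and adding a translation blocker does not halt signaling or breakdown. We therefore fix before isolating.

1. **Place about 1.5 g of fresh pieces in 0.1% paraformaldehyde for 2 hours at 4°C, then rinse with PBS.** This is the decisive step, arresting the cells while leaving the tissue digestible. The 4% histology solution may crosslink too heavily.
2. Make up both enzymes in high-glucose DMEM with 10% fetal bovine serum, adding 200 U/mL penicillin-streptomycin and 40 U/mL nystatin to limit contamination.
3. Loosen the matrix with 0.1% pronase for 1 hour at 37°C. Free the cells by agitating overnight in 0.1% type I collagenase at 37°C.
4. Remove debris with a 100 µm strainer and centrifuge for 5 minutes at about 300 × g. Wash repeatedly in PBS to clear serum and enzymes, then snap-freeze and keep at −80°C.
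5. Extract with 5% SDS and 50 mM triethylammonium bicarbonate, including protease inhibitors to protect proteins and nuclease to lower viscosity.
6. Reduce, alkylate, acidify and load onto S-Trap columns. Generate peptides with trypsin at 1:10 by weight for 2 hours at 47°C. Measure by data-independent acquisition, which can reach about 7,000 proteins with fixed joint chondrocytes.
7. Validate before routine use, because septum is a different tissue. Divide several septa, fixing one portion before digestion and one after, so both meet fixative. Apply paired tests to log2 intensities, with cutoffs of 1.5-fold and Benjamini-Hochberg adjusted P below 0.05. Look for retained BNIP3 and CDKN1C and far less HMOX1, NOS2 and MMP3 in the first portion. If that pattern is missing, reduce delays and fragment size.
8. Record the reference as approximate, since surface proteins may be clipped and equivalence to undigested tissue is unconfirmed.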